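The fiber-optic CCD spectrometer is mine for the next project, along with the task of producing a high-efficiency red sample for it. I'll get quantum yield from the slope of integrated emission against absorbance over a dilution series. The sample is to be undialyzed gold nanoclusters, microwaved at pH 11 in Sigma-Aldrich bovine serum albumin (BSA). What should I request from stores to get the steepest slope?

My slope tracks quantum yield, so the BSA I pick matters on this instrument too. Asking for any available jar could get me non-defatted ≥96%, which is roughly 30% less efficient than non-defatted ≥98%. The latter would be my default for unmodified protein. However, I want the maximum, and palmitic acid makes clusters in defatted BSA about a quarter more efficient. I'll request defatted ≥98% BSA, palmitic acid and ethanol, then mix six equivalents (62 µL at 15 mg/mL) into each 40 mg of dissolved protein before synthesis.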